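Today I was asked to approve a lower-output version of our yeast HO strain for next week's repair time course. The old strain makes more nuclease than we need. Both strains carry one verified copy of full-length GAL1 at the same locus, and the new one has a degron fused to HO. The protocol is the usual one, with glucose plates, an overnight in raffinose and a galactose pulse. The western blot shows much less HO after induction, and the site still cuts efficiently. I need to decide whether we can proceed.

A hurried review could reject this strain on the grounds that weaker galactose constructs leak in raffinose, and that would be a mistake. The concern belongs to promoter truncations such as GALL, which loses one of two adjacent Gal4 sites and, probably for that reason, escapes full Gal80 repression. Here the promoter is complete and present once. The output is lower because the protein is destroyed faster, so I have no reason to expect more basal transcription. Any HO made early should also be cleared sooner.

This is the way I would have reduced the dose myself, and I see no need to build reporter strains or screen other promoters. I will approve it with our routine controls. We will keep stocks on glucose, assay the cut site after the raffinose overnight, and carry one uninduced flask to the last time point, since even a tight promoter allows occasional events. I will also measure the cut fraction at the end of the pulse, so that repair is calculated against the breaks actually made.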